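Where does an error go when a fit is forbidden to correct it?

Spectroscopists estimating electron hopping sometimes borrow a fixed line width from a molecule in which nothing hops. But hopping averages away some of that width. Their simulated lines are then too broad, and the fitted hopping rate may be driven upward to narrow them.

Molecular modellers sometimes set single-atom energies from their training average, leaving the interactions between atoms to make up the difference. Familiar geometries come out well, but unfamiliar barriers can turn into dips, probably for want of a deep binding well. Each time, the error moves into whatever remains adjustable.

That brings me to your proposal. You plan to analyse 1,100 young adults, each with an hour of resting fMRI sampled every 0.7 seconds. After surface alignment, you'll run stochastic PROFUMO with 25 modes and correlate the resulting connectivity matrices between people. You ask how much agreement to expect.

Your mode count is held rigid, as the width and atomic energies were, and your edges are left to adjust. A broad network contains several temporally distinct signals, and giving them one time course probably creates edges that change from person to person. Expect weak agreement despite the long scans, and don't read it all as individuality.

With this method and a large cohort, 100–150 modes bring sparser matrices and much stronger agreement, even for short scans. You keep the broad networks and gain overlapping modes for their constituents. Please run 100 and 150 as well. Classic PROFUMO can whittle these down to about 40, and choosing the stochastic version may not save them, so count the non-empty, non-artefactual modes at both group and subject level before you compare any matrices.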